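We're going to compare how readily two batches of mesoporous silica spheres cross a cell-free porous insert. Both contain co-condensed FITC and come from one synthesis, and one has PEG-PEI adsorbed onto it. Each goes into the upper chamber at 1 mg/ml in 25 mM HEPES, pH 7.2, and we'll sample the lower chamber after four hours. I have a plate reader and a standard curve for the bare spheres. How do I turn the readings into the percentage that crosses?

Give the coated spheres a standard curve of their own. In your buffer, adsorbed PEG-PEI leaves these particles about 5 to 20 times dimmer, even though the positive surface might lead you to expect brighter fluorescein. Your existing curve would make them appear to cross poorly even if both batches crossed equally well.

1. Record each batch's brightness at 1 mg/ml in your HEPES, exciting at 488 nm and taking the emission peak.
2. Serially dilute each dosing suspension in the lower-chamber buffer, and set aside buffer blanks.
3. Add 100 µl of 10 M NaOH to 900 µl of every sample, standard and blank, then rock overnight to dissolve the silica.
4. Read them together at 490 nm excitation and 520 nm emission. Keep the curves separate, since digestion has not been shown to make bare and coated signals equal.
5. Calculate concentration as (signal − blank)/slope with the matching curve.

Multiply by the lower-chamber volume, divide by the mass dosed and multiply by 100. Compare the batches on that percentage of their label transferred.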